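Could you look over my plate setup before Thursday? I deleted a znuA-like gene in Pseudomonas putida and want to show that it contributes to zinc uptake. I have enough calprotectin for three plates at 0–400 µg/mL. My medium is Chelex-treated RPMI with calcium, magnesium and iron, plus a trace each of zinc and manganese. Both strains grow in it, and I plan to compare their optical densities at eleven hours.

Change the medium for your main titration to 25 µM final MnCl₂, with no zinc added. Calprotectin would capture both of your trace supplements, leaving wildtype short of manganese and possibly as stunted as the deletion. Your top dose binds roughly 17 µM manganese, so 25 µM leaves a surplus and makes growth depend on scavenging residual zinc. Look for a mutant deficit that closes when you also supply 25 µM zinc. Other groups' experience is mixed, so spend your first plate checking manganese tolerance, doses and timing.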